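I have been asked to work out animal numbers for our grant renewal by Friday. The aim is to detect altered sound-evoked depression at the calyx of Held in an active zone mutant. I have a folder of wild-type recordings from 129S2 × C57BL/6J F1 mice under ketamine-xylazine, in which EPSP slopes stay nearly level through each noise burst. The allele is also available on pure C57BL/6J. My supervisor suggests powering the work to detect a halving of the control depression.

The F1 background is what catches my eye. These mice fire spontaneously about twice as fast as C57BL/6J, probably depressing their synapses beforehand, so I would be budgeting to detect half of almost nothing. I'll propose pure C57BL/6J littermates aged 30–60 days and power the comparison on cells below 20 Hz, where controls should lose around 40%. Only a third to a half will qualify, so I'll triple the required cell count before converting it to mice. Evidence for the strain difference is thin, so a pilot must check rates, depression and variance.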